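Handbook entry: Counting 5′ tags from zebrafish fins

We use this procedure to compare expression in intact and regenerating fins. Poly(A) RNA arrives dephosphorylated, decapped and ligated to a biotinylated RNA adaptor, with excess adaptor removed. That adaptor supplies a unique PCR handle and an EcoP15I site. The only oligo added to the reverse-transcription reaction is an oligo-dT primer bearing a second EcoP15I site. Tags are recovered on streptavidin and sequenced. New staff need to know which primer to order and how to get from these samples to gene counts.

The usual approach is to biotinylate only the oligo that marks the 5′ end, which has a flaw in template-switching libraries: the plain oligo-dT primer can yield byproducts containing its own sequence. The suspected route is a switch from the primer's free 5′ end onto the template-switching oligo, and limited evidence supports putting 5′ biotin-TEG on both. Here the handle was attached by ligation, and the reaction contains no switching oligo. That route is absent, so proceed as usual.

1. Order the oligo-dT primer unmodified. Biotin on it would just occupy beads with poly(A)-end fragments.
2. Reverse-transcribe the ligated RNA, then hydrolyze the RNA to leave cDNA that includes a copy of the handle.
3. Make double-stranded cDNA with a few PCR cycles, using a biotinylated handle primer and the plain oligo-dT primer. This restores the biotin lost with the RNA.
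4. Digest with EcoP15I, which cuts roughly 25 bases into the transcript sequence and so defines the tag.
5. Capture on streptavidin and wash to remove the unlabeled internal and poly(A)-end fragments.
6. Ligate an adaptor with a degenerate two-base 5′ overhang, because the cut ends vary among transcripts.
7. Amplify from this adaptor and the handle for about twelve cycles, keeping the number low to limit bias.
8. Gel-purify the band matching both adaptors plus the tag, which excludes adaptor dimers.
9. Sequence from the adaptor added in step 6, so that the reads begin with diverse bases.
10. Divide each gene's tags by all mapped tags and multiply by one million. Skip length correction, since a transcript has one 5′ end however long it is.
11. Confirm key changes by qRT-PCR. Rely on fold changes more than absolute abundance, because internal EcoP15I sites can distort counts.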